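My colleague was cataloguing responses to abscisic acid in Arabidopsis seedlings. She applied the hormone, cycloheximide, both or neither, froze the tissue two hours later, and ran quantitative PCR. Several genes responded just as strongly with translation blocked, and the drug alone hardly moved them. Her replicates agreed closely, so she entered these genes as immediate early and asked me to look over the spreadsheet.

RNA levels build up over a whole incubation, and cycloheximide can keep them climbing long enough to erase an initial shortfall. Neither close replicates nor a quiet drug control excludes that. I advised marking the genes unresolved, finding when each first rises, and repeating all four treatments then and later. She should divide the increase over untreated with both compounds by the increase with hormone alone. Retaining only 20–80% early suggests a second phase gene, needing new protein for full induction. The evidence comes from heart cells, so her curves must show whether seedlings behave similarly.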